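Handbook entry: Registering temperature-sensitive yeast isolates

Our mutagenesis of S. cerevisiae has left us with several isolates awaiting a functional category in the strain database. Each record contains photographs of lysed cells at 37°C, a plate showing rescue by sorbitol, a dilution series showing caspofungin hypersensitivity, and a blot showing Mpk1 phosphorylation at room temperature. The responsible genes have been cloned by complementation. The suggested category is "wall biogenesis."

Every assay in these records reports stress on the wall, and none separates weak construction from high internal pressure. Trapped glycerol can give this profile even when the wall is fortified. Complete these steps before choosing a category.

1. Bring washed log-phase cells to an A600 of about 0.7 in water, add Zymolyase 20T at 150 µg/ml, and record the fraction of starting absorbance over time. A slower decline than wild type suggests fortification, and a faster one suggests a defect.
2. Run matching tubes without enzyme, because water itself shocks cells.
3. Determine glycerol inside unstressed cells and divide by culture density. Include fps1Δ, which cannot export it normally, to show that you can detect accumulation.
4. Remove both GPD1 and GPD2 and repeat the original assays. This is the test of cause, and a single deletion can miss it.
5. Enter "glycerol homeostasis" for slow digestion with high glycerol and suppression, or "wall biogenesis" for rapid digestion with neither. Leave mixed cases unassigned, because digestibility is not mechanical strength and defective walls can be remodeled.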